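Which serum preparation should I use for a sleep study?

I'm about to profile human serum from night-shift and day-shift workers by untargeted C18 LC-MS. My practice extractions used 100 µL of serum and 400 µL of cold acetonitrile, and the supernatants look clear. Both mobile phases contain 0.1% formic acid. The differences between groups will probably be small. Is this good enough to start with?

Add one step first: vortex 11.1 µL of 10% formic acid into your 100 µL of serum. After a short, fixed wait on ice, precipitate with about 445 µL of acetonitrile. Reaching 1% in the serum matters, as weaker doses miss the benefit. Expect bigger peaks in either polarity and less scatter mostly in positive mode. The acid probably frees protein-bound metabolites before they are pelleted, which would explain why acidic eluents or acidified extracts cannot substitute. Gains may vary between labs, so check five pooled replicates with and without it.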